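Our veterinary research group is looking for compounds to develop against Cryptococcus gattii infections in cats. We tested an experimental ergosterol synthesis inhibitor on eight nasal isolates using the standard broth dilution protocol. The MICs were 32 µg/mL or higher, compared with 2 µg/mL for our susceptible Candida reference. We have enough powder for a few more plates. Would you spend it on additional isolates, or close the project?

I would spend it on the same isolates in two atmospheres. In the related C. neoformans, tissue levels of CO2 can increase susceptibility to membrane-directed drugs, so testing in air can undersell them. Adding isolates in air would leave that possibility untouched. You cannot assume that C. gattii or your compound behaves likewise, but you can find out directly.

Prepare twin plates spanning 0.125–64 µg/mL, solubility permitting, in unsupplemented RPMI 1640 buffered to pH 7 with 165 mM MOPS. Include fluconazole against C. neoformans as a comparator. Use one suspension per isolate, giving 1,000 cells/mL in 200 µL, and fit gas-permeable membranes. Incubate one twin in air and the other in 5% CO2, both at 35°C. At 72 hours, read complete inhibition, provided the pH held and each plate's untreated wells grew adequately.

The shift equals the air MIC divided by the CO2 MIC, and an off-scale air reading makes it a minimum. Believe shifts that repeat at fourfold or more. Continue if the CO2 MICs approach your reference value, and stop if both sets remain high. Efficacy in cats would still need separate evidence.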